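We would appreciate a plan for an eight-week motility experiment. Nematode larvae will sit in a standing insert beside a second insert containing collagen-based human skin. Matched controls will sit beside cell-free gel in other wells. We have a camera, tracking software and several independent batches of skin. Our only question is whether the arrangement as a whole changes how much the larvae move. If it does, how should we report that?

Your matched comparison suits that question. In co-cultures this long, larvae beside a skin model can become covered in cells and matrix despite their separate insert. Experience differs from lab to lab, so you would check your own setup before claiming that an effect needed no contact or that the larvae made the new material. You are asking only about the whole arrangement, and that answer holds with or without contact. Go ahead as follows.

1. Before starting, choose one main measure, such as mean movement per larva during a fixed recording period at week eight. Decide how you will count motionless larvae, and use that rule throughout.

2. Assign larvae at random to skin wells and gel wells, with similar numbers in each. Include replicate wells for every skin batch, and spread both conditions across plate positions.

3. Film all wells at the outset to obtain a baseline.

4. Give both groups the same medium, volumes, feeding schedule and time outside the incubator for all eight weeks.

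5. Record at regular intervals with fixed camera settings. Keep the temperature and the time since feeding consistent, so that recording conditions do not differ between groups.

6. Code the videos to hide their group, and process them all with the same tracking settings.

7. Reduce each well to one value for your main measure, because larvae sharing a well are not independent replicates. Estimate the difference between conditions and its confidence interval, allowing for batch.

In the methods, describe the inserts, the shared medium and the duration, so that readers know exactly what was compared. If the groups differ, state that eight weeks of co-culture with the skin model changed larval motility relative to matched controls, and give the direction and size of the change.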